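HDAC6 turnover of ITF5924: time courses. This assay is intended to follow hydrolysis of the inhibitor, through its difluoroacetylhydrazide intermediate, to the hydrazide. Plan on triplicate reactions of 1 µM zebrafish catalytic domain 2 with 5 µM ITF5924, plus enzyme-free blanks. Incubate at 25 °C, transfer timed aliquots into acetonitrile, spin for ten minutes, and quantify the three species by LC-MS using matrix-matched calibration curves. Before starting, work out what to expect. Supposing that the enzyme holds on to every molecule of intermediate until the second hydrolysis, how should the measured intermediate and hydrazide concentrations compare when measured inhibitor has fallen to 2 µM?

Let's put the mass balance on the board. We start with 5 µM inhibitor and measure 2 µM remaining, so intermediate and hydrazide together account for 3 µM. We have 1 µM of a single catalytic domain, with one site per molecule. If intermediate never leaves that site, we can have at most 1 µM of it at any moment, and the rest must be hydrazide.

Now we ask what the quench does. Acetonitrile unfolds the enzyme and releases noncovalently bound material, so we measure bound and free molecules together. Intermediate will therefore appear in the supernatant even if none was free during the reaction. However, unfolding can release only one molecule per site, so it cannot lift us above the 1 µM ceiling.

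Could preparation make extra intermediate? To bring the two products level at 1.5 µM each, we would need at least 0.5 µM extra, a tenth of the starting inhibitor. That is unlikely with denatured enzyme during a ten-minute spin in unacidified acetonitrile, and chemical ring opening would show in the enzyme-free blanks. Hydrolysis of intermediate during handling, or its loss in the pellet, would lower its reading instead. Matrix-matched curves take care of the species' different ionisation responses.

So at 2 µM measured inhibitor, we expect no more than about 1 µM intermediate and at least about 2 µM hydrazide, making hydrazide at least twice as abundant. The ratio will be higher if some enzyme is inactive or occupied by another species. Merely detecting intermediate tells us nothing about release, but finding it clearly above 1 µM, with the three species still summing to 5 µM, would contradict complete retention.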